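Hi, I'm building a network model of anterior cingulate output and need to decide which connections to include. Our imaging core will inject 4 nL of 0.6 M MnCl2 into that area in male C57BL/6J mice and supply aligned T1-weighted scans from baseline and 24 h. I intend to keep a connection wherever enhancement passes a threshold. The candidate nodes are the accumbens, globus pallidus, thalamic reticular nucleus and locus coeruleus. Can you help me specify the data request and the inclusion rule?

Ask the core for scans at 30 min and 6 h as well. Your reticular and coeruleus nodes brighten by 6 h and fade by 24 h, while the pallidum and ipsilateral accumbens go on gaining. Thresholding only the last image could delete nodes that were clearly labeled earlier.

For each node and hemisphere, take the mean of a 0.3 mm cube in intensity-normalized images. Calculate two ratios, 6 h over 30 min and 24 h over 30 min. Keep a node as a candidate if either passes your prespecified threshold. Don't infer direct versus relayed connections from timing, because the accumbens gets direct input and still gains late.

The locus coeruleus needs one more step, as its early signal may have leaked in through cerebrospinal fluid. Request unsmoothed images from every session. Compare the nucleus, fourth ventricle and lining without known input with baseline, judging scatter from a remote non-target region. An isolated rise in the nucleus argues against leakage without proving a projection. If fluid or lining also rises, mark that connection unresolved and run the model with and without it.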